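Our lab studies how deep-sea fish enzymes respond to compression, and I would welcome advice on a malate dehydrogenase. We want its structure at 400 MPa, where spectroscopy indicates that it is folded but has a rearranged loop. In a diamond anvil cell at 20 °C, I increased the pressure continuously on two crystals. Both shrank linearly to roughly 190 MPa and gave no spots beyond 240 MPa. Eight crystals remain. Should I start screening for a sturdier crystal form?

Before screening, give one crystal a night at about 160 MPa and then take it higher. Your ramps show only where diffraction ends under continuous compression. If the loop starts switching near 240 MPa, a quick passage may trap a jumble of conformers and ruin the packing. A long pause well beforehand can let a crystal come through in good order. Experience with this comes from a different protein, so treat your first attempt as a test.

First, make sure that an unpressurized crystal keeps diffracting in your pressure medium for a day, adjusting the medium if necessary. Collect its structure as your baseline, because additives such as concentrated PEG can affect loops. If you change the medium, locate the failure pressure again with an expendable crystal. Spectroscopy cannot supply that number, since lattice contacts alter the equilibrium.

Second, load an unused crystal and stop at 160 MPa. Two-thirds of the failure pressure is only a first guess, but it falls where your cell still shrinks linearly.

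Third, wait 12–16 hours, and book your beamtime accordingly. Do not shift this wait to 240 or 400 MPa, where the order may already be gone. Fainter spots during the pause are no reason to unload.

Fourth, check for pressure drift and advance to 400 MPa. There is no validated rate, but 50 MPa every 5–10 minutes is reasonable. Record the data after the pressure and unit cell have leveled off.

Finally, see whether the volume departs from its low-pressure line, in either direction, and inspect the loop against your baseline. Those checks tell you whether the transition occurred in the crystal.

Should the spots still vanish, use another crystal with a longer pause or a different holding pressure. If those attempts also fail, the rearranged enzyme may not fit this lattice, and screening becomes worthwhile.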